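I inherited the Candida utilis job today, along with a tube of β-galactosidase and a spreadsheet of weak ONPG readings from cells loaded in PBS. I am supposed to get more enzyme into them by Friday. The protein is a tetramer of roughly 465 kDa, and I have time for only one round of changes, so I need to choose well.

Activity delivered by Xfect peptide is about the same whether this yeast has its wall or not, even with cargo this large. Making spheroplasts would therefore waste my week. Buffer matters most, so I will wash intact, early-log YPD cells (OD600 below 1) into salt-free 10 mM MES, pH 6.0. I will complex 4–5 µg of enzyme with Xfect for 30 minutes, then load for an hour. I expect a two- to threefold gain, but my strain could differ, so I will run the old PBS procedure alongside.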